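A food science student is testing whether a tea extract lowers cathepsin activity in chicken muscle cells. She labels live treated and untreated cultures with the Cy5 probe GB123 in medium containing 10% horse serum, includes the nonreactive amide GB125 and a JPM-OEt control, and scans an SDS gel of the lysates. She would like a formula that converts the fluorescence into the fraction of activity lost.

The horse serum matters, because its albumin can take up non-quenched probe without a warhead and stay fluorescent through SDS-PAGE. A GB123 lane thus holds cathepsin signal C plus albumin signal A, near 66 kDa. GB125 gives a strong A alone, while a quenched probe would give little A. If treatment lowers C to C′ and leaves A unchanged, lane totals yield (C − C′)/(C + A), understating the loss. Instead, calculate 1 − C′/C for each band that JPM-OEt suppresses and GB125 misses. Evidence is limited, so verify A in the GB125 lane.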